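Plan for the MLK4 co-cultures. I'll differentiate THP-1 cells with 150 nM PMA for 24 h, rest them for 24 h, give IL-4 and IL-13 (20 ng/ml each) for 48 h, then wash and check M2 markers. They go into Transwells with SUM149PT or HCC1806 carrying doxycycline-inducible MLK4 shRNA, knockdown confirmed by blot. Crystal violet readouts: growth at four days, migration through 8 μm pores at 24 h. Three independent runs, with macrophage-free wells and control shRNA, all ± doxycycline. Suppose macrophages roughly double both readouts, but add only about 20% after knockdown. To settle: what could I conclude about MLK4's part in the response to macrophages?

Let's start with what a Transwell crystal violet assay was built for: adherent cells that stay put during washing, with stain attributable to one population. SUM149PT and HCC1806 are adherent, and with macrophages in the other compartment, we are staining cancer cells. We also rely on the readout having room to rise. If knockdown alone left cells dying or immobile, any stimulus would look weak, but that would take severe impairment, which our macrophage-free wells would reveal. Control shRNA with doxycycline covers the drug's effects on either cell type.

Next, the polarisation recipe comes from primary monocytes, and we are applying it to a leukaemia line. Could that manufacture the result? THP-1 macrophages do differ in their secretions, but here we only need them to supply a reproducible, macrophage-like stimulus. The same preparation faces cancer cells with and without MLK4, so its peculiarities cannot by themselves explain the difference. They limit how far we generalise. Residual PMA could be a spurious stimulus, but after three days without it, medium changes and a wash, it is unlikely to drive a doubling.

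So, comparing each condition with its own macrophage-free baseline, we can conclude that MLK4 in the cancer cells is needed for most of the growth and migration response to soluble signals from these M2-like macrophages. A gain of 100% falling to 20% means roughly four-fifths of the response is lost. The remainder could reflect residual MLK4 or other pathways. Primary macrophages would extend the finding, but it stands for this model.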